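A hasty reader would take strong gene silencing on day one of a Schizochytrium culture to mean strong silencing on day four. This marine microbe's silencing construct has a promoter chosen for steadiness, after all. But repression weakens, possibly because the host lacks an enzyme that amplifies the signal.

Mood research has a similar trap. Playing an emotional clip before each block of choices keeps shifting people's reported mood, while the influence on their choices dwindles, for unknown reasons. The mechanisms are probably unrelated, but in neither case does keeping up the input keep up the effect.

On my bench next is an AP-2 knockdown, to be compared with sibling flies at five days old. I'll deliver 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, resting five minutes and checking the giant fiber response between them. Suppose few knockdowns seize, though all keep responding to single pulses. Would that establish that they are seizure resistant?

My successive trains are like the successive clips, and my top step is like the old culture, assumed to behave as it would have at the outset. The giant fiber response resembles the mood rating: it shows that the stimulus arrives, without showing that it retains its power over the outcome I care about. I could therefore underestimate how readily a fresh knockdown seizes.

Indeed, trains below threshold can apparently shield flies from later seizures, despite the rests, and genotypes differ in how much. My non-seizers might have ordinary thresholds. Unlike the clips, my stimuli also grow stronger, so plotting response against order won't expose the problem.

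I need separate animals. I'll allocate half of each genotype at random to 20, 25 and 30 V, starting above the typical threshold, and compare fractions seizing on both ladders. I'll claim baseline resistance only if the knockdown seizes less on both.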